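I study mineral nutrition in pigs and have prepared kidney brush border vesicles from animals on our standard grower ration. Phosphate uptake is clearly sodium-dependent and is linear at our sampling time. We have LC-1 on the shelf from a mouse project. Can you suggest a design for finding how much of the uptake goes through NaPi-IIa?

Most people would add LC-1 and call the lost uptake NaPi-IIa. However, it blocks NaPi-IIb/c too. That hardly matters in mice but adds about 20–40 percentage points in humans, and you cannot assume pigs resemble mice.

Measure sodium-dependent uptake in parallel with vehicle (V), the selective NaPi-IIa inhibitor BAY-767 (S), and LC-1 (P). The NaPi-IIa fraction is (V − S)/V, the NaPi-IIb/c fraction is (S − P)/V, and P/V is non-SLC34. Selectivity may differ in pigs, so first test your working concentrations against all three porcine SLC34 transporters, expressed individually.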